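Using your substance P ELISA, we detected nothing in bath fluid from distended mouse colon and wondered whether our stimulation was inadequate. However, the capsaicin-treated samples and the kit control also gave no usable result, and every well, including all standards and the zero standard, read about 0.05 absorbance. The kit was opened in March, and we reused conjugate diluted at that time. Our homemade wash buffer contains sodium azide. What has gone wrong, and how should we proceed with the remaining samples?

The detection step has failed, so this plate says nothing about your stimulation. In a competitive substance P ELISA, the zero standard should give the strongest signal. The likeliest cause is conjugate that died after dilution in March. Azide also inhibits HRP, so if that is your kit's enzyme, either could be responsible.

1. Keep the samples at -80 °C and avoid thawing them until the assay works.
2. Mix a little old conjugate with substrate, and do the same with freshly diluted concentrate. Colour with only the fresh one confirms dead conjugate. If neither develops, repeat with new substrate, then replace the conjugate if needed.
3. Use the supplied or another azide-free wash buffer, rinse the washer thoroughly and dilute conjugate on the day.
4. Run only blanks, fresh standards and the kit control on unused strips, checking the reagent order and read wavelength. If the zero stays flat, replace the kit and send us the lot number and readings.
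5. Once the curve and control pass, test one capsaicin sample and bath buffer spiked with standard, then run the rest in duplicate.

Bath fluid may still be too dilute, in which case concentrate it on C18 and check recovery. For future collections, use a small volume, peptidase inhibitors such as thiorphan and captopril, and low-binding tubes.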